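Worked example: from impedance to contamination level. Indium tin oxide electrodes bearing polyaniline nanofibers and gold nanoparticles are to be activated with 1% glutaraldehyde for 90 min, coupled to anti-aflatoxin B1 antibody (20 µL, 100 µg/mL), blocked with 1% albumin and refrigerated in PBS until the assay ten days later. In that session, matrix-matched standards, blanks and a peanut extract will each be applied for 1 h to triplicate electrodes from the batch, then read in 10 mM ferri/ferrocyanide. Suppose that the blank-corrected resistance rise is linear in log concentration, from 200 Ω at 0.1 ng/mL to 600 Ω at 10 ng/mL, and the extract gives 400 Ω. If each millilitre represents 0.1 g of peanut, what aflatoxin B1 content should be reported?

Let's put the calibration on the board first. The signal rises 400 Ω across two decades, so we have 200 Ω per decade. The extract's 400 Ω lies one decade above 0.1 ng/mL, which puts it at 1 ng/mL, in the middle of the calibrated range.

Before converting that, we should ask whether ten days in cold PBS has cost us active antibody. It may have, and that would matter if we used a curve from fresh electrodes. Here, though, standards, blanks and extract all use one batch, stored together and read in one session. Any lost activity or drift in the polyaniline is already built into the curve. To get a twofold error, we would need the extract's electrodes to differ systematically from the standards' by about 60 Ω, and shared storage gives us no reason to expect that. The measured slope also shows that the electrodes still respond.

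What else differs between sample and standards? Peanut oil and protein could add resistance by sticking to the surface, which would inflate a result read against plain buffer. Our standards are matrix-matched and receive the same one-hour exposure, so that contribution should be shared too. Nothing given suggests a remaining mismatch large enough to change the reading.

We can therefore convert directly. One nanogram per millilitre divided by 0.1 g of peanut per millilitre gives 10 ng/g, so we report an aflatoxin B1 content of 10 µg/kg, with no correction for electrode storage.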